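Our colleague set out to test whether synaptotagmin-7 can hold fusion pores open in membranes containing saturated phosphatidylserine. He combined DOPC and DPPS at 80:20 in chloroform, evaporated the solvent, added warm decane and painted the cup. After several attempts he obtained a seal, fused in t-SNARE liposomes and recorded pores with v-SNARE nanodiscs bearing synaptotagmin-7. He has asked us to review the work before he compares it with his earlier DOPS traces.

These traces cannot yet be assigned to a membrane containing 20% DPPS. That lipid is poorly soluble in decane, and neither chloroform premixing nor warmth ensures that it stays dissolved. His film may have sealed with an unknown fraction left behind. Using DOPS would sacrifice the tight packing at issue, and adding about 25% cholesterol would also remove the barrier to protein insertion.

He should start again with the lipids suspended in pure water, since hydrated lipid can form a bilayer when decane is supplied afterward. Multiplying total concentration, volume, mole fraction and molecular weight gives each mass. For 1 mL at 30 mM, he needs about 18.9 mg of DOPC and 4.5 mg of DPPS.

To 5 µL of this he adds 1 µL of t-SNARE liposomes (roughly 400 µM lipid and 400 nM protein), making his separate fusion step unnecessary. He spots the mixture onto the aperture and leaves the cup horizontal in a vacuum desiccator for 60 minutes. As soon as it is dry, he mounts it and fills the inside with 25 mM HEPES, 10 mM KCl, pH 7.4. A firm press on top forces buffer through the blocked hole. He then puts 25 mM HEPES, 100 mM KCl in the cis chamber and reseals the aperture using a fine brush and lipid-free decane.

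Nanodiscs go in after capacitance shows thinning, the cis buffer has been exchanged and the baseline is quiet. Multiple pores call for less t-SNARE. His DOPS recordings must be repeated with the same preparation.

The resulting membrane retains solvent, and the evidence for its composition is limited and indirect, so he should run a functional control. With synaptotagmin-1, 0.5 mM free calcium should enlarge and stabilize DOPS pores while leaving DPPS pores unchanged. Synaptotagmin-7 openings in DPPS should still lengthen roughly tenfold.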